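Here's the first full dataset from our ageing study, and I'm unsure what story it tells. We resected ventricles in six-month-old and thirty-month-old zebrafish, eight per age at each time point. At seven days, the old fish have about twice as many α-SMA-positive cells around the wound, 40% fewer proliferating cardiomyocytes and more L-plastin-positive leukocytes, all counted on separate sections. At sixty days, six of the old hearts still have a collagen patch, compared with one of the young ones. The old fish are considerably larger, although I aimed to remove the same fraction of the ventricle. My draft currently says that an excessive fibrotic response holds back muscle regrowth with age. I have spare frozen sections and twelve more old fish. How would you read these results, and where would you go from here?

Your data support impaired or delayed regeneration in old fish, but they don't yet show that fibrosis causes it. Persistent inflammation could drive both scarring and poor proliferation, or old cardiomyocytes could divide less and leave the scar unreplaced. The sixty-day result is also based on small numbers (six of eight versus one of eight gives p of about 0.04 by Fisher's exact test).

Nor does the α-SMA count establish an excessive fibroblast response. After resection, zebrafish fibroblasts activate with little or no α-SMA induction, and other cells can express it when regeneration stalls. Whether that holds in old fish needs checking.

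I'd write, "Aged hearts show reduced cardiomyocyte proliferation, greater accumulation of leukocytes and of α-SMA-positive cells of undetermined identity, and more frequent scar persistence."

Start with the material you already have.

- Check injury size first, because the same fraction of a larger ventricle leaves more to rebuild. Express α-SMA cells and leukocytes per wound area, and proliferation as a fraction of border-zone cardiomyocytes. See whether the differences hold for similarly sized wounds.
- Identify the nonvascular α-SMA cells by co-labelling with probes for tcf21 (epicardium and fibroblasts) and fli1a (endothelium, including endocardium). Measure activation separately, using tcf21-positive cell numbers and their postnb or fn1a expression.
- Co-stain α-SMA, Mef2 and PCNA, with L-plastin on adjacent sections. Low proliferation beside α-SMA-rich or leukocyte-rich patches would suggest local inhibition, while a uniform reduction would favour an intrinsic or systemic cause.
- Measure scar size and muscle wall closure at sixty days, blinded. Collagen beneath a restored wall means something different from failed regrowth.

I'd then use four old fish as uninjured controls, since old hearts may already be inflamed or fibrotic. Resect the other eight and collect them at about 120 days to distinguish delay from lasting failure. Include young controls for both, as close in size as possible, and start soon because you may lose fish at this age.

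If the sections point strongly to inflammation and mechanism matters more to you, instead use all twelve for an anti-inflammatory versus vehicle comparison, measuring proliferation at seven days. Pilot the dose in young fish and start around day three, because early inflammation supports repair. Six per group will detect only a large rescue. I wouldn't use TGF-beta inhibition to test the fibrosis claim, because it also suppresses cardiomyocyte proliferation.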